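# Identically loaded beads can become unequal sources when a treatment changes the surrounding tissue

A protein-soaked bead is a finite reservoir, and treating the tissue around it can change how fast it runs down. In embryonic mouse forebrain explants pretreated with heparanase to strip heparan sulphate, the immunofluorescence signal from an Fgf8 bead falls to about half by four hours after implantation, while beads in untreated tissue hold steady. The gradient in treated tissue lies above control at one hour, yet is barely detectable at four.

The usual approach is to load beads identically, mask them out of the images and compare the surrounding tissue at one endpoint. Once a bead has run down, that comparison mixes a change in the tissue with a change in the source, and masking hides the evidence.

The bead probably loses Fgf8 through faster release or reduced stability. However, treated tissue may also fail to retain the protein, which would weaken the gradient even with a constant source. Its profile is already below control at two hours, before depletion is detectable, so the bead is unlikely to explain the whole loss.

To check your own assay, compare bead signal between treated and control explants at your usual endpoint. Measure a thin band at the bead's outer edge, subtracting background, in sections stained together and imaged at one unsaturated exposure. A difference beyond the scatter between explants means the sources are no longer equal.

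A workable response is to fix separate explants at several times and attribute gradient differences to the tissue only at times when bead signals match. Sampling at one, two and four hours works for Fgf8 in this tissue, with the groups processed in parallel at each time. After heparanase, the beads match controls at one and two hours but not at four. Include more than one early time, because the difference between profiles can reverse even while the beads still match. Early sampling does not rescue a depleted endpoint. For that time, report the depletion and state that source and tissue effects cannot be separated.

Depletion is not detectable through four hours in untreated forebrain or in mutants lacking either of the sulphation enzymes Hs2st and Hs6st1, so direct comparison at matched times is reasonable there. Whether beads stay equal with other proteins, tissues, treatments or longer cultures isn't established.

By default, measure the bead before masking it out. If your treatment strips heparan sulphate, plan early time points from the start, and do not attribute a weak late gradient to the tissue alone.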